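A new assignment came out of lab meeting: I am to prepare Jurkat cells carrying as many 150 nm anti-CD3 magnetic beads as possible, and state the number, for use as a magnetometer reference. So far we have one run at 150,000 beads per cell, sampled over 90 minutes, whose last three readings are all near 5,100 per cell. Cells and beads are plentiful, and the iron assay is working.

The usual move is to fit an exponential to one incubation and call its asymptote the capacity, but that can come out two- to threefold low. Our apparent excess of beads doesn't protect me. If antibody number and orientation vary, the cells may strip out the reactive minority and then sit among beads that barely bind. Extending the run would gain little, so my plan centres on renewing the beads.

I'll start five tubes, each holding a million cells in 100 µL of cold PBS with BSA. Our dose is within the working range of 70,000–200,000 per cell, so I'll keep it and calculate the mass from this product's count per microgram.

One round is 30 minutes at 4°C, with a gentle mix every 10 minutes. Then I'll pellet at 300 × g for 10 minutes, throw away the supernatant, resuspend, and add beads straight from stock. The first tube stops after one round, the second after two, and so on. Each gets two centrifugal washes and an iron measurement against bead standards made up with cells.

Capacity is where successive tubes agree, and I'll prepare the reference with the fewest rounds that get there. I'm budgeting for three. If even the first two agree, the original plateau holds. Otherwise, I'll record 5,100 as an apparent plateau at that dose.

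I need an antigen-negative line alongside, because background grows with every exposure. I also need a tube given the whole dose at once for the same total time. Support for this procedure is limited to a narrow range of beads, and that tube will show whether dose and time alone explain any gain.

Finally, I'll calculate 0.91 × 4R²/r² from the cell radius R and bead radius r. That gives only a loose ceiling, so landing near it won't prove the cells are full.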